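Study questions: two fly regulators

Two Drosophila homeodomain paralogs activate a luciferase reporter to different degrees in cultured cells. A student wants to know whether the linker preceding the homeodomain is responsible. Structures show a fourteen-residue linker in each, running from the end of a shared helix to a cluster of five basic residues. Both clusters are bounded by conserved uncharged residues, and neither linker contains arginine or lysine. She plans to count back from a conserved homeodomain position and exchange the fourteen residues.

A chimera reveals what a linker does only if the elements on either side of it remain unchanged. The questions below apply that fact to her design.

**1. When does exchanging equal numbers of residues alter more than the linker?**

It can do so when an adjoining motif has different lengths in the two parents. If the donor's basic cluster is longer, counting from within the domain leaves its leading residue on the linker side of the cut. The recipient acquires an extra charge near the DNA, and the linker is held responsible for the outcome. Such clusters should be aligned end to end, with a gap inside the shorter, and the cut made outside them regardless of the final length. Direct evidence is confined to one pair of mouse paralogs, so doubtful cases are checked with and without the residue.

**2. Does that concern apply to these proteins?**

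It does not. Each cluster contains five residues, conserved neighbors define its edges, and neither linker offers a basic residue that might belong to it. Counting back and aligning the entire clusters select exactly the same fourteen positions. She should use her planned exchange, with no alternative boundaries.

**3. How should she carry out and interpret the experiment?**

She should retain the recipient through the end of the shared helix, insert the fourteen donor residues, and continue from the recipient's first cluster residue. After sequencing across both junctions, she should transfect the chimera, each parent and an empty vector in parallel. She should then verify comparable protein levels, normalize luciferase to a cotransfected control, and repeat on separate days.

A reproducible shift toward the donor's activity indicates that the linker accounts for some of the difference between the paralogs. If the chimera behaves like the recipient, the donor's linker alone is insufficient to transfer that difference in this assay.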